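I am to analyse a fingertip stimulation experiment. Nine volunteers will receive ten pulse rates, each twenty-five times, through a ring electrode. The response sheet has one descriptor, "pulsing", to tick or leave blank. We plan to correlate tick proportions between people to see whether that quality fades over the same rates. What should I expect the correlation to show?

Matching people's answers by verbal label makes me pause. Given a choice of terms, observers can register the same change under different ones. Word correlations then understate agreement, baseline subtraction can't realign the columns, and one has to correlate each person's distances between stimuli.

But that requires another column for the change to go into, and our sheet has only one. Nobody can move their ticks to "tapping". Volunteers whose reports of pulsing fade together will correlate highly, and a low value will reflect differing curves or noise.

I'll proceed as planned: calculate ten proportions per volunteer from the trials they felt, correlate them for each pair of people, and report the mean.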